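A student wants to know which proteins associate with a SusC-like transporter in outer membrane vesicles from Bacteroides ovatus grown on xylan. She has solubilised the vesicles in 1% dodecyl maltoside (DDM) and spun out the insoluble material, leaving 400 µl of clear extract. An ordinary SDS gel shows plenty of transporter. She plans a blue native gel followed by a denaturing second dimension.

**1. Why might loading this clear extract hide the transporter's partners?**

Partners are recognised as vertically aligned spots, but vesicle extracts can smear so badly that no alignment is visible. Excess lipid is the suspected cause. Once solubilised, it stays in the supernatant, so another clearing spin is unlikely to help.

**2. What should she do before adding dye?**

She should save some extract and wash 200 µl by adding 1.8 ml of cold native sample buffer containing 0.5% DDM. She then concentrates it back to 200 µl on a 100 kDa regenerated cellulose ultrafilter, starting at about 3,000 × g. Tighter filters would retain the roughly 70 kDa detergent micelles. After remeasuring protein, she adds 0.5 µl of 5% Coomassie G-250 per 20 µl just before loading.

**3. How can she tell whether it helped?**

The evidence is limited and qualitative, so she should compare equal protein loads of washed and untreated extract. She wants compact, aligned spots, with no new subcomplexes and no transporter in the filtrate.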